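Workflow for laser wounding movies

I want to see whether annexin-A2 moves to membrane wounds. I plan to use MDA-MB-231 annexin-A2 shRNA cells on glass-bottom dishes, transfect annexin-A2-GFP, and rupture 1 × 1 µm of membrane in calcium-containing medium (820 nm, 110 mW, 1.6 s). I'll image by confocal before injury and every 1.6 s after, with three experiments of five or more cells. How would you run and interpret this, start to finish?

My first question is whether GFP could dictate the movement. To mislead me, it would have to create or abolish wound recruitment. GFP has no calcium-dependent membrane affinity, whereas annexin-A2's core binds anionic phospholipids when calcium enters. The tag might alter kinetics or partner binding somewhat, but it is unlikely to determine the destination.

I also wonder whether the shRNA will silence the construct. If its target is present, I'd use a resistant version, although this affects brightness more than localisation. The laser will bleach some GFP too, but that gives an initial dark spot, which cannot explain subsequent enrichment above baseline.

I'd go ahead, imaging healthy, modestly expressing cells about 24–48 hours after transfection in 1–2 mM calcium. I'd record several baseline frames, wound a free edge and follow it for two to three minutes without saturating the detector. FM4-64 entry can confirm rupture, and GFP-only cells provide a comparison. I'd measure background-subtracted wound fluorescence relative to baseline and a distant region, then summarise by experiment. I expect accumulation within seconds to tens of seconds, and would read that as annexin-A2 recruitment to wounds, without claiming it is required for repair.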